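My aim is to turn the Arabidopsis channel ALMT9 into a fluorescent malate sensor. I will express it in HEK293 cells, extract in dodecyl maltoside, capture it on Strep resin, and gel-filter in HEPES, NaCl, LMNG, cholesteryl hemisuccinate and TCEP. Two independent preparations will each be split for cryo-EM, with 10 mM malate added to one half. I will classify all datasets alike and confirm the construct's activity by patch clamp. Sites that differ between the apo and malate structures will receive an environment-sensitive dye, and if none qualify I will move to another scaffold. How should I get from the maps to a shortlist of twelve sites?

My shortlist depends on the half without malate having an empty, resting binding site. Independent preparations and matched classification guard against noise, but would faithfully reproduce anything the buffer puts in that site. Patch clamp shows that the construct works in a membrane, which says little about its state on the grid.

Dodecyl maltoside and LMNG could favour one conformation, but they are uncharged and unlikely to compete with malate. Chloride permeates the channel, though it will also be present wherever I use the sensor. HEPES carries a sulfonate but otherwise looks little like malate. Cholesteryl hemisuccinate worries me more, because its headgroup is a succinate ester with a free carboxylate, concentrated in the micelle beside the protein. If it reaches the pore's basic residues, it could mimic or exclude malate. TCEP, with three carboxylates, is another plausible occupant.

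I don't know that either binds, but both would be in both halves. The maps could then look alike, and I would abandon a usable scaffold without ever having seen it empty. Stray density might even be modelled as malate. Omitting the sterol could cost stability, although neutral GDN is a reasonable substitute and gel filtration will show trouble before I spend microscope time.

I will therefore replace LMNG and hemisuccinate with GDN, and TCEP with DTT, before splitting the preparations. Once the apo pocket looks free of competing density, I will align the models on their least mobile core and rank residues by change in solvent exposure and local contacts, keeping changes that recur in both preparations and exceed the variation between them. After excluding malate contacts, pore-lining positions, poorly resolved residues and sites buried in detergent or inaccessible to dye, I will take the best twelve across the moving regions. Matching maps will send me to another scaffold only if that apo pocket is clear.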